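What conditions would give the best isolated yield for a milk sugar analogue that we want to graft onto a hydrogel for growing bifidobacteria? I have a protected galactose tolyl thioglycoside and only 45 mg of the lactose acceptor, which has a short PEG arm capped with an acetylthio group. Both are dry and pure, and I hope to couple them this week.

Most chemists would mix the sugars and add promoter, but that can give barely any product, probably because your arm's thioester is attacked too. Instead, treat the donor alone in dry dichloromethane over sieves at −78 °C with AgOTf (3 equivalents), then p-TolSCl (1.0 equivalent, never more). Only when TLC shows the donor consumed should you add acceptor (0.9 equivalent). Warm to −20 °C over an hour and quench with diisopropylethylamine once complete. Support across different linkers is limited, so test a few milligrams and confirm the mass and surviving thioester.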